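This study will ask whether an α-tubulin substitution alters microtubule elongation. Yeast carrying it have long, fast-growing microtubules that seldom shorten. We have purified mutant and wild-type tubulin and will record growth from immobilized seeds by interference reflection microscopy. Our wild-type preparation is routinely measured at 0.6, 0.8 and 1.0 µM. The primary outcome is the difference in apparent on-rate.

Because this mutant may assemble away from seeds at routine loadings, we will first dilute it, unmixed, from 1.0 to 0.05 µM. We will fit growth rate against several usable concentrations as v = kC − b, comparing slopes if the proteins' ranges do not overlap.

If no concentration works, we will compare 1:1 blends with pure wild type at matched totals, verifying that the wild-type half alone cannot sustain growth. Evidence for blending is limited, so we will repeat it independently and attribute those rates only to the blend.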